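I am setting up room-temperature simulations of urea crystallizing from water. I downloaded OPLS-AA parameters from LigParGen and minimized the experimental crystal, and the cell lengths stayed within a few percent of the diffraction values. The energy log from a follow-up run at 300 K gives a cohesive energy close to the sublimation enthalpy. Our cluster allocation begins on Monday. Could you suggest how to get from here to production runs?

Approving this model now would probably commit your allocation to a crystal that cannot survive at 300 K. LigParGen calculates its own charges, making it effectively a different force field from tabulated OPLS-AA. Expect its urea to become a dense amorphous solid, probably because those charges are too strong. Both of your checks can pass despite that.

1. Compare your oxygen, nitrogen and hydrogen charges with the tabulated ones, and prepare tabulated OPLS-AA as a control.
2. Run both models as 5 × 5 × 5 supercells for at least 10 ns at 300 K and 1 bar, scaling the axes independently.
3. Watch the trajectories, because this is the deciding step. Disordered molecules that neither move nor rotate indicate an amorphous solid. Trust cohesive energies only where order survives.
4. Repeat at higher temperatures and from another polymorph to reveal trapping.
5. With one water model, check density, radial distribution functions and diffusion from dilute to supersaturated solutions. Dense, sluggish solutions suggest overbinding.

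Start production with a model that passes in both crystal and solution, most likely tabulated OPLS-AA or GAFF-D3.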